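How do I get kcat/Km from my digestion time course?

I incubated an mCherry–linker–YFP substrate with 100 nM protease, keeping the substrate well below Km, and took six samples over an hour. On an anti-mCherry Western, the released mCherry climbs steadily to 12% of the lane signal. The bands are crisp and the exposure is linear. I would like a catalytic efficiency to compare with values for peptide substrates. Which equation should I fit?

Accepted answer: Fit f = 1 − exp(−k_obs × t), then divide k_obs by the active enzyme concentration. First, though, establish that f really is the fraction cleaved. Anti-mCherry blots can detect the free protein so weakly that cleavage reads five to nine times too low, even with crisp, linear bands. If your 12% were really 60%, your efficiency would be about sevenfold too small.

Rerun the samples beside equal molar amounts of undigested and completely digested substrate. Divide the digested standard's free mCherry signal by the undigested standard's fusion signal, and call that response r. At each time point, use f = P/(P + rU), where P is product and U is remaining fusion. If r is near 1, your original fractions stand.

Also probe the samples with anti-GFP, which recognizes YFP, and calculate those fractions separately. Disagreement exposes bias, but similarly sized fragments could be lost alike. So confirm by following FRET loss in solution, scaled between your two standards.

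Evidence for this bias is limited and its cause is unproven, so measure r yourself before fitting.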